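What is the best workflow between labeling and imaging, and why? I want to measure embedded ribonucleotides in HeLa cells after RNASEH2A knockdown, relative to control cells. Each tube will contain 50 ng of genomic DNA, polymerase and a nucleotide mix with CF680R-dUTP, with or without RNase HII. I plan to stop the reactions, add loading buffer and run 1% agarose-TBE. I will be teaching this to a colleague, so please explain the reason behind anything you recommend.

The detail that stands out is CF680R-dUTP going onto the gel unpurified. This reagent consistently contains fluorescent impurities, and some run with genomic DNA in your gel system. You can get a convincing band without incorporation.

That observation comes from limited bench work, and the explanation is unsettled. The material hasn't been identified. It might travel to that position independently, or it might cling to DNA or reaction proteins. How much of the signal it contributes isn't established either. The controls below work whichever explanation is right.

1. Whenever you start a dye batch, assemble a reaction with DNA and the standard dye amount, leaving out polymerase. Run it unpurified next to your weakest sample. Fluorescence around the DNA position reveals background.

2. Stop the experimental reactions and pass each through a P30 gel-filtration spin column. This is the main change to your plan, and it should be routine with CF680R.

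3. Take a no-polymerase control through the column too, to verify the cleanup. Try another batch or dye if background survives. CF680R's brightness makes it the sensible starting choice at 50 ng, but make sure your faintest sample rises above this control.

4. Image at 700 nm, stain for DNA afterward, and divide each band's dye signal by its stain signal. This corrects for DNA lost on the columns.

5. For each prep, subtract the normalized value without RNase HII from the value with it. Background cancels only to the extent that it is equal in the two, so keep the cleanup. Shared background left uncorrected makes knockdown and control look too similar.

6. Label mixtures of knockdown and control DNA to check that the response is linear, and express the corrected knockdown value relative to the corrected control.

For your experiment, put every measurement reaction through the column, and accept the fold change once the cleaned control confirms that your samples stand above background.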